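Damaging a process often leaves some of it running, and a sensitive experiment will respond to what is left. Take GDF15, a protein that cells cut to release its mature form. Mutate the normal cutting site, and Caco-2 cells still put out mature-sized material, possibly using another site close by. Anyone calling that mutant uncleavable has confused closing one entrance with closing them all. Now try this problem.

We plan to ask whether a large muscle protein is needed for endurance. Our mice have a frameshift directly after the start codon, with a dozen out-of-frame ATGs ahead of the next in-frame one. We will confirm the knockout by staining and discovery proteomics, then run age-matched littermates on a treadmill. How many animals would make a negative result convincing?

Before you reach for a power calculation, notice that we have also closed just one entrance. The start codon corresponds to the usual cutting site, and a later ATG to the possible alternative, although the machinery is quite different. If leftover protein supports running, more mice will only make us more confident in wrongly calling it dispensable.

And protein can be left over, up to about a tenth of normal, probably from downstream initiation. Those twelve ATGs don't exclude it, nor would a failure to identify peptides. So regard weak staining as possibly real, and spend your first animals on an independent gene deletion with a checked locus and no transcript. Stain its muscle together with frameshift and wild-type muscle. If the two mutants match across replicates, size your study as usual. If the frameshift is brighter, run the endurance study on the deletion.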